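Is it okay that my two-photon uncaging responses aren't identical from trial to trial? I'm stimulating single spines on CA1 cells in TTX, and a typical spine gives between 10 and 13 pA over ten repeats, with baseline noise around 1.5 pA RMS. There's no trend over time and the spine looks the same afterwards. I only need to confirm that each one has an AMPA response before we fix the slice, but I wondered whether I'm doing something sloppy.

Yes, that's fine, and nothing here suggests sloppy technique. A range of 10 to 13 pA over ten trials corresponds to a standard deviation of roughly 1 pA, which your baseline noise alone could explain. Random channel opening adds a little variation too, so even perfectly identical flashes wouldn't give identical currents.

Your responses are about seven to nine times the RMS noise on single trials, and their size is typical for a CA1 spine. The steady amplitude and unchanged shape also argue against drift or photodamage.

To document each spine, you only need a simple routine:

- Average the ten trials, which brings the noise down to about 0.5 pA, and look for a fast inward current locked to the flash.
- Measure amplitude in a fixed 1 to 2 ms window around the average peak, since picking each trial's maximum inflates it slightly.
- Apply the same threshold to every spine, such as three times the baseline standard deviation of the averaged trace.

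Near −70 mV in normal magnesium, that fast current is almost entirely AMPA mediated, so you can go ahead and fix the slice. Before you do, save a z-stack with the tested spines marked and a low-magnification view of the dendrite, because they are much easier to find again with branch points as landmarks.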